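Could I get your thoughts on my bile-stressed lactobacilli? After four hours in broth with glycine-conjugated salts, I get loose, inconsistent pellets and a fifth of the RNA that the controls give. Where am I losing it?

Most likely you're losing it before extraction, because glycine conjugates kill and permeabilise cells as the broth acidifies. Plate counts and pH at harvest will help separate the causes.

- If counts are down about fivefold or more, you have too few intact cells. Halve the dose, buffer with 100 mM MES at pH 6.5, or expose mid-log cells for only 30 minutes.
- If counts hold, you may be pouring cells away. Spin at 10,000 g for 10 minutes, pipette off the supernatant, and filter instead if pellets still slide.
- If pellets look chalky, precipitated bile acid may be inflating OD and hindering extraction. Stabilise with RNAprotect, then bead-beat in TRIzol.
- If you use glycodeoxycholate, tilt the tubes before harvest. At 0.1% it can gel GAM broth (other broths may differ), which could spoil pelleting and counts. If they've thickened, try 0.05%.

Check RNA integrity before scaling up, since extra culture won't fix degradation.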